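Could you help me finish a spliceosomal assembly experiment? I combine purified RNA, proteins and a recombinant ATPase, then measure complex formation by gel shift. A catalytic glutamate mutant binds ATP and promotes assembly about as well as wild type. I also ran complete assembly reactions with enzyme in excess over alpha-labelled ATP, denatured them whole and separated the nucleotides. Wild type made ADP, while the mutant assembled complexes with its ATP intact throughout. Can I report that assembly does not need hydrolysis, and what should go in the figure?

Yes, that is the right reading. Rescue becomes misleading when a mutant has been called dead only from autophosphorylation or phosphate release, because it might split one ATP and retain the products. Your labelled reactions would have caught that. Excess enzyme made one turnover visible, the assembly partners were present, and denaturation would have freed any bound ADP. You can proceed with a standard comparison.

1. Prepare reactions containing wild type, mutant or no ATPase from one master mix. The last of these shows how much complex forms unaided.

2. Match the two proteins on a stained gel and titrate them over the same range. Choose a concentration below saturation, where a weaker protein would give visibly less product.

3. Run a time course that includes the early rise. This is the most useful addition to your figure, because equal endpoints can hide quite different rates.

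4. Calculate assembled RNA divided by total RNA in each lane, and subtract the no-ATPase value at the same time. Estimate the initial rate and final yield for each protein.

5. Repeat with independent protein preparations. Plot the individual values and give the mutant-to-wild-type rate ratio with its confidence interval.

6. Place your existing nucleotide separation beside the assembly curves and state its detection limit, so readers can see why you call the mutant inactive.

If the curves agree, write that ATP hydrolysis by this enzyme is dispensable for complex formation in the purified system. If the mutant proves slower, report that assembly proceeds without hydrolysis at a reduced rate. Your mutant still binds ATP, so leave the requirement for binding open. The conclusion also covers assembly only, since the enzyme may need hydrolysis later to leave the complex.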